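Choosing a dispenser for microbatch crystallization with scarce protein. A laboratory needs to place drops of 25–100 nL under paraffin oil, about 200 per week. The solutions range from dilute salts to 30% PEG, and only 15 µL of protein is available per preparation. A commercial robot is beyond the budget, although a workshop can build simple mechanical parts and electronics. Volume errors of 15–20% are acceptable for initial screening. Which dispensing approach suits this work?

I would build a stepper-driven positive displacement syringe and touch the drops onto the plate under oil. Its delivery depends little on viscosity, whereas an air-pulse dispenser would need recalibrating between dilute salt and 30% PEG.

Use a 10 µL gastight syringe with a fine leadscrew, joined by short, rigid tubing to a glass capillary with a 50–100 µm opening. With a typical 60 mm stroke, 50 nL takes 0.3 mm of travel. Fill the system with oil, exclude all bubbles, and draw just 1–2 µL of protein into the tip. At 50 nL of protein per trial, one preparation covers 200 trials with 5 µL spare.

Place the protein drops first, then add precipitant with a second tip, rinsing between conditions and checking that the drops merge. Take up backlash after each refill, and wait a few seconds before withdrawing from PEG. Siliconizing the tips helps drops release. Check ten drops each of buffer and PEG suspended in oil, where 25, 50 and 100 nL measure about 0.36, 0.46 and 0.58 mm across.

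A 0.5 or 1 µL plunger-in-needle syringe on a micrometer is a good alternative if simplicity matters more than speed. Air pulses suit repeated drops of one solution. Whichever you choose, store the plates in a humid box, since such small drops slowly dry even under paraffin.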